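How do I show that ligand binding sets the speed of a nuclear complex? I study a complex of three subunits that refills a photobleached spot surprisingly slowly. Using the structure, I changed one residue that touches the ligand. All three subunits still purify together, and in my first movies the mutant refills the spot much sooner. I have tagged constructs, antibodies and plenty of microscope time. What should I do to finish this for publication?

First find out whether the mutant still binds its cellular partners. Tripling a complex's mass slows free diffusion only about 1.4-fold, so very slow recovery usually reflects contacts with something slow. Your substitution could weaken such a contact while leaving assembly intact.

Influenza PB2 shows the danger. Its cap-pocket mutant F363A forms trimers but loses most RNA polymerase II association and moves roughly four times faster. F404A keeps both that association and normal mobility, although labs disagree about whether it lacks cap-dependent activity. You therefore need to check both what your mutant keeps and what it loses.

1. Affinity-purify wild-type and mutant complexes through an unmutated subunit. Blot for the other subunits and likely slow partners, comparing partner per recovered complex across replicates. Use endogenous partners, because isolated domains may miss contacts.
2. Measure ligand binding directly in your construct, and test the function that depends on it. Choose a mutant that loses both but keeps its partners. Add an independent mutant if you can afford it.
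3. Put GFP on an unmutated subunit. Compare wild type, mutant and a fast subassembly.
4. Bleach about 1.4 µm² and image every 0.4 seconds for roughly 30 seconds, adjusting for your system. Sample about 30 cells over three transfections.
5. Calculate (spot − background)/(reference − background) and divide by its prebleach mean. For a uniform circle of radius w, apparent D is about 0.22w²/t½, where t½ is the half-recovery time. Look for unusually fast cells, which may lack a subunit.

If a verified binding-dead mutant moves normally, ligand binding is probably not a major determinant of mobility, though a small active fraction could escape notice. If it speeds up with its partners retained, your idea gains support. If verified mutants disagree, suspect an extra defect in the one that changed.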